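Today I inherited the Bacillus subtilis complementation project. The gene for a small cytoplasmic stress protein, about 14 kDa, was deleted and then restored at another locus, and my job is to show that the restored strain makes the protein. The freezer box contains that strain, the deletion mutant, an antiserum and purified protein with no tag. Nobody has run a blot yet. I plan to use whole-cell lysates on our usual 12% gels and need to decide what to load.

What will I count as the right position? My first thought is the purified protein's band, but my sample will enter the gel with a whole cell's contents. Lysate can slow a small protein, as it does CfaB from E. coli. If that happens here, I could reject a good strain for running high. My reference should be purified protein in lysate, and it belongs on the first gel.

1. I will confirm that the standard is the same mature form the cells should make. Mixing it with lysate cannot cancel a real size difference, such as a leftover tag.

2. I will grow the restored strain and the deletion mutant under the same conditions, lyse them alike and match cell equivalents per lane.

3. I will split the deletion lysate and add purified protein to one portion before the sample buffer. I want a band about as strong as the test band, so I may try two amounts initially.

4. I will load pure protein, spiked deletion lysate, restored strain and unspiked deletion lysate side by side, with a ladder.

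5. I will measure the offset between the pure and spiked bands and repeat the run to set a tolerance. The evidence covers one protein in one laboratory's gels, and the responsible component is unknown, so my protein may not shift at all.

6. I will accept the band if it lines up with the spiked standard and is missing from the unspiked mutant. I will note for the group that both bands may sit somewhat above the pure protein while staying near 14 kDa.

If the call is close, I will put standard directly into the restored strain's lysate. A single, stronger band would favour a lysate effect, while a lasting doublet would point to a real difference, such as processing or degradation. I can also mix a fixed amount of standard with progressively less deletion lysate and see whether the offset shrinks.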